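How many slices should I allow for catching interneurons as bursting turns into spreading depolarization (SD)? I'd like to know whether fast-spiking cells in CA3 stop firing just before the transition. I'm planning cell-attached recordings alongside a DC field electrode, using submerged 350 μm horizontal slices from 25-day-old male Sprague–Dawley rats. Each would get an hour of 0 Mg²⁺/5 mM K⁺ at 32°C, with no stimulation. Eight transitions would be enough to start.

The usual approach is to get rat slices bursting and assume some will tip into SD, but under these conditions they hardly ever do. Even with flow on both sides, about three quarters give seizure-like events while SD is rare or missing. You could collect plenty of bursts and no transitions.

Use three- to five-week-old C57BL/6 mice in a chamber perfused above and below at 5–7 mL/min. Expect SD within the hour in roughly 80% of slices, compared with roughly 20% if flow only crosses the top. Get your cell before wash-in and record continuously, because you'll usually have one chance and can't predict when. Mark the transition at the start of the slowly recovering negative DC shift of a few millivolts.

Why should the animal and chamber matter so much? Nobody knows for certain. Mouse slices might preserve more circuitry at a given thickness, with dual flow delivering more oxygen. It could instead be that the bigger rat slices are less well oxygenated.

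You needn't settle that first. Switch to mice with dual flow and allow about ten stable recordings, plus extra slices for lost cells.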